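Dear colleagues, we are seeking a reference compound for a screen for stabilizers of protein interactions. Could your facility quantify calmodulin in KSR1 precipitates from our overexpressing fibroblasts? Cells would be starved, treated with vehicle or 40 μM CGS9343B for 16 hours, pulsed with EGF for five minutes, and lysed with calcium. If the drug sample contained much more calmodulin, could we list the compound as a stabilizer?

Thank you for the outline. It compares samples only after a signal has arrived. Where a signal disassembles a complex, interrupting it anywhere can raise recovery without strengthening the interaction at all.

Your EGF pulse is such a signal, quickly separating calmodulin from KSR1. CGS9343B prevents the separation but adds nothing to resting binding. The excess would be real, as it withstands lysis and precipitation, but you might calibrate your screen on a compound that stabilizes nothing directly.

Please first send drug-free samples taken at 0, 1, 5 and 10 minutes of EGF. Follow these with three independent sets of vehicle and drug, both with and without EGF, saving lysate to check receptor activation. If resting calmodulin-to-KSR1 ratios agree and only the vehicle ratio falls, list the compound as blocking EGF-induced release.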